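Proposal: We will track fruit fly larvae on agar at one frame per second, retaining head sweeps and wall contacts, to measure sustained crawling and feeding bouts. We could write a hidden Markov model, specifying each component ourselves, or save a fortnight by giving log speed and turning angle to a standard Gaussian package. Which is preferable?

Review: The package dictates what noise may look like, and fits that underrate noise explain the excess as signal. Free energy curves fitted with too little allowance for error likewise sprout false wiggles. Here, extreme frames would become state switches, shortening bouts. This happens in nematodes despite log-like transforms; in larvae I only suspect it.

Write your own, using Student's t emissions with five degrees of freedom, a shared covariance and a small, fixed switching probability. Try speed, acceleration and a reversal flag, since turning angle is unreliable in slow animals. Compare both models with annotated video. If the suspicion holds, the Gaussian should split continuous bouts at isolated extreme frames.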